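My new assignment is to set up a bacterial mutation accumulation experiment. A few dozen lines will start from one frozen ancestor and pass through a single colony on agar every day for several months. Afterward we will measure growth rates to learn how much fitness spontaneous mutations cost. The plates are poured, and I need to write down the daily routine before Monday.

I need chance to decide which cell founds each colony. Marking the plate beforehand and taking the nearest isolated colony settles which colony, but a toothpick still samples only one patch of it. The starved middle is thought to favor stress survival, and the rim fast growth. Months of touching the middle would give slower, hardier lines and overstate the cost of mutation. Touching the rim would understate it.

So, at a fixed age, I will lift the entire chosen colony, rim included, into 1 mL of sterile phosphate-buffered saline, vortex until no clumps remain, and promptly streak from that. A pilot will tell me which dilution gives separate colonies. Every so often I will plate dilutions to count viable cells per colony, N, and report decline per generation, with about log₂N generations per transfer.

Faster mutants will still gain while each colony grows, so I cannot claim that selection is absent. Evidence on the size of the positional effect is thin, and measuring it in our strain would take parallel center-picked and edge-picked lines.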